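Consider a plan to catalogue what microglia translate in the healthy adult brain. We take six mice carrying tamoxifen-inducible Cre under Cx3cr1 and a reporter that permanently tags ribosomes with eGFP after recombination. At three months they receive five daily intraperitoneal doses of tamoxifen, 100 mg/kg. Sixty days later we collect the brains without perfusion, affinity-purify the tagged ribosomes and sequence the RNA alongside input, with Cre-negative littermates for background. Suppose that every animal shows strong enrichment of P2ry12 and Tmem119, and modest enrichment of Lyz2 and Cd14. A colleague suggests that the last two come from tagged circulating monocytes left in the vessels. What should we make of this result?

Your colleague's idea has a reasonable basis, because monocytes express Cx3cr1, tamoxifen will tag some of them, and skipping perfusion leaves blood in the brain. But the tag is permanent only for the cell and its descendants. Classical monocytes circulate for about a day and nonclassical ones for days to a couple of weeks, and both are replaced from stem cells that essentially lack Cx3cr1. Even allowing for tamoxifen lingering in its oil depot, sixty days covers several rounds of replacement, while self-renewing microglia keep the tag. To matter, a substantial tagged population would have to persist or arise through leaky recombination, which is unlikely in such short-lived cells.

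Untagged blood could still contribute if its RNA stuck to the beads or antibody after lysis. However, the Cre-negative brains contain the same blood and meet the same reagents, so signal clearly above theirs is not explained by that sticking.

The tamoxifen also tags perivascular, meningeal and some choroid plexus macrophages. These are long-lived, and perfusion would not remove them. They are a small minority beside microglia, but express Lyz2 strongly enough to supply part of a modest signal. That limits how you assign individual transcripts without undermining the overall profile. Remember too that your comparison is with whole brain, where myeloid cells are scarce, so even genes expressed at low levels in microglia will appear enriched. Microglia do express Cd14 and some Lyz2.

I would read this as a successful, predominantly microglial translatome, with Lyz2 and Cd14 coming from resident cells, meaning microglia and probably some border macrophages. Tagged circulating monocytes are an unlikely source, and there is no reason to repeat the experiment with perfusion. In your existing data, Ccr2 and Ly6c2 should show little enrichment, while Mrc1, Lyve1 and Cd163 will indicate the border macrophage contribution.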